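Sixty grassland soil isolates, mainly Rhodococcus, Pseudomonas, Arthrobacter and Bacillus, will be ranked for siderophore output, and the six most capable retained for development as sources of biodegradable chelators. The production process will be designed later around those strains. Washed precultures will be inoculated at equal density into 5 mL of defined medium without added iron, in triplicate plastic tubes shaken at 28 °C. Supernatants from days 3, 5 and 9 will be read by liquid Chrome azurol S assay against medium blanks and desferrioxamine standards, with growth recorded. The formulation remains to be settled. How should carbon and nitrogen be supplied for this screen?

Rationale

The formulation has to reveal what each isolate can produce, because the eventual process will be fitted to the winners. These are wild organisms with different nutritional habits. Pseudomonas generally favours organic acids, many Bacillus strains do better on sugar with glutamate, and sugar use varies among Rhodococcus and Arthrobacter. Substrate also changes iron demand and precursor supply, so equal growth need not mean equal opportunity to make siderophore. Any single recipe risks selecting the six best suited to it, and dividing by biomass would not repair that.

Mixing all the substrates together would save tubes, but catabolite repression would let the preferred one govern much of the culture. Sampling through day 9 accommodates slow growers without reliably removing that effect. Separate formulations are therefore worth their cost.

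Assay interference narrows the ingredients without changing this conclusion. Citrate competes for iron, while yeast extract and casein digests introduce iron and poorly defined ligands, so none is suitable. Glucose can be oxidised to gluconic acids by pseudomonads, but strong buffering and dilution into the standard range should limit their contribution. Trace iron in purified substrates is a lesser concern, given washed inocula, plastic tubes and enough growth to exhaust it.

The screen will use three media, containing glucose with ammonium, succinate with ammonium, and glycerol with glutamate. Each will supply about 120 mM total carbon and 10 mM nitrogen, counting the carbon in glutamate, in a common MOPS-buffered base with low phosphate and defined vitamins. This makes 540 tubes, manageable as three complete replicate blocks. As the one precaution, supernatants will be brought to a common assay pH, since succinate consumption raises it and sugar metabolism can lower it.

Isolates will be ranked by their highest replicate mean in desferrioxamine equivalents per litre across media and days. Some reordering between media is very likely, and although three recipes cannot find every optimum, they should substantially reduce the chance of discarding an excellent producer.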